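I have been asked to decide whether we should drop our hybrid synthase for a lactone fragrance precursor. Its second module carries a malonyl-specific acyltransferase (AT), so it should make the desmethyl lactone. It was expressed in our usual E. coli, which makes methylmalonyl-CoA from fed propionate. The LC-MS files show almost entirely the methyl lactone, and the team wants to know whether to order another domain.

What does this ratio measure? Roughly, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the module's selectivity. We boosted the denominator with propionate, while malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. A perfectly good AT could have produced these files.

So I need to change the supply. Malonate alone will do little, which means first integrating Rhizobium trifolii matC, for import, and matB, for ligation to CoA, under lacUV5.

I will grow the old and new hosts in rich defined medium to OD600 0.6, cool them to 18 °C, and add 0.1 mM IPTG and 20 mM propionate. Each gets six days with or without 20 mM neutralized sodium malonate.

I want both titres and their molar ratio. The ratio could move over a hundredfold, though the evidence covers too few domains to promise that. Desmethyl titre itself should rise, depending on both genes and feed. If little changes, I will check malonyl-CoA by LC-MS before blaming the enzyme. Today my verdict is "undetermined".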